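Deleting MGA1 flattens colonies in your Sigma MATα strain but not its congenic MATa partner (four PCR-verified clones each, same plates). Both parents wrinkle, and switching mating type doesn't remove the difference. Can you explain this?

My best bet is RIM15. The Sigma MATα strain MLY40α has a premature stop (1216G>T) that removes Rim15's kinase domain, while its partner MLY41a is intact. Losing either Rim15 or Mga1 barely changes wrinkling, but losing both removes much of it. Your flat clones are probably double mutants, which switching wouldn't fix. Not every Sigma stock carries the stop, so sequence that site in both parents. If it's there, restoring RIM15 should bring wrinkling back.

If both are intact, run a PCR inside MGA1 on the wrinkled deletants, with the parent as a positive control. Correct junctions do not exclude a second copy. If one remains, remake the deletion from an early frozen stock.

If the gene is gone, suspect another modifier, such as an IRA1, IRA2 or SFL1 variant that raises FLO11 expression. Cross the flat and wrinkled deletants and dissect about twenty tetrads, scoring them within each mating type beside both parents on one batch of plates. Every spore lacks MGA1, so 2:2 segregation points to one modifier, which sequencing flat and wrinkled pools should locate. A range of morphologies suggests several loci or aneuploidy, and read depth will reveal the latter. A 4:0 pattern suggests a prion, which you can test by passaging on 3 to 5 mM guanidine hydrochloride.

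If you just need a matched pair, switch a parent with verified intact RIM15 using HO, lose the plasmid and make the deletions in that pair. Compare each with its own parent, since MATα colonies in this lineage are slightly less wrinkled regardless of RIM15.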